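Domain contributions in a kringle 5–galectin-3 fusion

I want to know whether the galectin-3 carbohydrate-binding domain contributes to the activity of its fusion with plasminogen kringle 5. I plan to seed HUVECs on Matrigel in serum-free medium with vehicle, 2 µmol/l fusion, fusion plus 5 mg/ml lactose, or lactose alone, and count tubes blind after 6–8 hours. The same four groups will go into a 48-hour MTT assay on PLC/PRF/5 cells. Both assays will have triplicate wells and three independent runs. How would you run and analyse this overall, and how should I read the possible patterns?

Your lactose is about 14 mmol/l, comfortably above galectin-3's dissociation constant of roughly 0.2–1 mmol/l, so it should occupy most binding sites. Could it rescue cells simply as a sugar? It adds only about 5% to the medium's osmolarity, which is unlikely to undo a substantial inhibition, and your lactose-only wells carry the same load. To mislead you, it would have to alter the response to the fusion selectively. Equimolar sucrose, with and without fusion, would be a cheap confirmation, but I wouldn't expect it to change the reading.

The background effect that might not cancel is blockade of the cells' own galectins. If the fusion acts by competing with endogenous galectin-3, lactose could mimic it and leave less to inhibit. That matters only if lactose alone appreciably lowers the readout, which your design will show directly.

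I would preincubate the fusion with lactose for about 30 minutes, match the protein buffer throughout, and keep MTT within its linear range. Average the triplicates, then analyse each assay on a log scale, with fusion, lactose and their interaction as factors and run as a block. The interaction is your key test, comparing the ratio of fusion to vehicle with the ratio of fusion plus lactose to lactose alone.

If lactose alone does little and weakens the fusion's inhibition, conclude that carbohydrate binding contributes. Partial rescue is consistent with remaining kringle 5 activity, while complete rescue suggests that binding is required, perhaps for targeting, without showing that kringle 5 is inactive. No rescue, with a tight confidence interval, argues against a contribution from carbohydrate binding at this dose. If lactose alone inhibits strongly, the result is ambiguous and calls for a binding-deficient fusion. Read the assays separately, since tubes report endothelial organization and MTT reports viable tumour-cell metabolism. Your four groups are suitable as planned.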